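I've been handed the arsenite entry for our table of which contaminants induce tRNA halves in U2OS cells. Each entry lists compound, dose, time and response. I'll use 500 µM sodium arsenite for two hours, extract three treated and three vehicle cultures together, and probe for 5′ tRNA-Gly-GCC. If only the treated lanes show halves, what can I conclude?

Handling damage wouldn't explain that, since the controls are extracted alongside. I am using a compound with several actions, though, which misleads when it represents just one of them. Arsenite can release RNases from RNH1 despite the antioxidant N-acetylcysteine. For a claim about oxidation I'd want 100 µM menadione for two hours, which is blocked by that antioxidant and combines release with the RTCB ligase inhibition that peroxide gives.

But our table assigns no mechanism, and arsenite represents only itself. I'll run it unchanged. Results elsewhere are mixed, and my replicates will check the response here. If they agree, I'll record that this exposure induces tRNA halves.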